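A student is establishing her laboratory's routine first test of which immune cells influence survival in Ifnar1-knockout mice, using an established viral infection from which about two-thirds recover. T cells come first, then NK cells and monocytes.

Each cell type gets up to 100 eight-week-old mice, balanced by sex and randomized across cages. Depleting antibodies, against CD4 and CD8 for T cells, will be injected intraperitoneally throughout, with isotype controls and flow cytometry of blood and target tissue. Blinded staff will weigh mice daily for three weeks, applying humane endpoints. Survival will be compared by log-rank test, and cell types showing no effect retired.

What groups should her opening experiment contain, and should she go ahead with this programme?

With about two-thirds of mice recovering, the model leaves room for depletion to worsen or improve survival. Both are plausible, because without type I interferon signalling, T cells may be needed to clear virus yet also damage heavily infected tissue.

The main risk is that survival reports only the net effect. Removing CD4 and CD8 cells together could show nothing if one subset protects while the other harms. Removing them only separately could show nothing if each covers for the other. Since a negative result retires the cell type, she needs both single and combined depletions. The cost is sensitivity: at roughly 22 mice per group, she could detect a fall in survival to about a quarter, but could easily miss modest effects. That suits a first screen, provided retirement means only that no large effect was seen.

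Flow cytometry could also mislead. The injected antibody can cover the epitope used for staining, so surviving cells appear absent. Sampling target tissue addresses the risk that blood clears while tissue does not, but masking can affect both. Failed depletion would then look like successful depletion with no effect on survival.

Could the treatment itself push mice to their weight endpoint? Isotype controls cover handling and antibody load, and three weeks of T cell depletion is unlikely to sicken uninfected adults in a clean colony, so full uninfected survival arms would add little. Repeated dosing should limit repopulation, which her flow checks can reveal.

I would go ahead, opening with four infected groups: isotype, anti-CD4, anti-CD8 and both antibodies, with 25 mice each, including about three for tissue checks during infection. My one added precaution is to verify depletion with noncompeting staining clones alongside absolute CD3-positive counts. I am fairly confident this will reveal any large T cell contribution before she moves on to NK cells and monocytes.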